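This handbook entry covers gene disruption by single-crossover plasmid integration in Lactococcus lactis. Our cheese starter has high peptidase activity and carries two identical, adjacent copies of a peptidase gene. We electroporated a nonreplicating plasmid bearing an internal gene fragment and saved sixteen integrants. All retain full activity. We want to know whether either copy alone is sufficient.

Most people would first assay more integrants, but these may all disrupt the same copy, sparing the one that matters.

1. Locate each integration, because identical targets need not be recovered equally. Pair a plasmid primer with one upstream of the duplication or across the junction between repeats.
2. Confirm that both repeats remain, since recombination can remove one.
3. Compare both mutant classes if available, because each tests only its disrupted copy.
4. If one is missing, compare the copies' upstream regions using reporters. Stronger expression implicates a copy, although proving necessity requires disruption.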